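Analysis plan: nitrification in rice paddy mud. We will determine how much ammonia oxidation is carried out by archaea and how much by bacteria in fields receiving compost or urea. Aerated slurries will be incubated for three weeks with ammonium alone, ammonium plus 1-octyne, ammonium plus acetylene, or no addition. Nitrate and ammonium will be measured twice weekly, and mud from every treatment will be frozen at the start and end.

Shares will be assigned only after we verify inhibition in each mud. Octyne has worked well in soils, but limited sediment evidence suggests that bacteria can stay active despite replenishment. Subtraction would credit their nitrate to archaea.

We will first quantify bacterial and archaeal amoA in all frozen samples by qPCR. Bacterial growth accompanying nitrate production under octyne will count as incomplete inhibition, assuming these bacteria grow only by oxidizing ammonia.

For each affected mud, all treatments will be fitted jointly, describing each group by r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B. Here vmax is maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. The remaining activity, f, will be one without inhibitor, zero with acetylene, and estimated for bacteria under octyne.

Bayesian fits to log-transformed nitrate and gene counts will use literature priors. Integrating each group's uninhibited rate will give its share. Where fits are poor, we will report only octyne-resistant nitrification, which may include bacteria.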